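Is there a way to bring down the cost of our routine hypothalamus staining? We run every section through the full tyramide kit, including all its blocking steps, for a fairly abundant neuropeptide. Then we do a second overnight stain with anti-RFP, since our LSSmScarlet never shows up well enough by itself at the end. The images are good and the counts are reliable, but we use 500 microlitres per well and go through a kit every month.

Yes, I'd try dropping the tyramide, and its peroxide block with it. An abundant neuropeptide usually stains well with an ordinary fluorescent secondary. You might lose the second overnight too, because that block is the likeliest reason your LSSmScarlet needs rescuing. Even 0.3% peroxide for 15 minutes can wipe out its fluorescence, so omit the step rather than diluting it.

For free-floating sections, block for an hour in 5% normal serum with 0.3% Triton, incubate in primary overnight at 4°C, then use a cross-adsorbed far-red secondary at 1:500 for two hours. You'll probably need more primary than with tyramide, so try two, five and ten times your current concentration, and include that in the costing.

Before switching, run adjacent sections from two or three brains with the old and new methods, and check that the counts agree, especially for faint cell bodies. The loss to peroxide in fixed tissue is uncertain, so also mount one untreated section and give another only the peroxide block. If just the untreated one is bright, you've found the damaging step. If both are dim, check that you're exciting at about 470 to 488 nm and collecting around 600 nm, since a standard red filter set largely misses this protein. If it's still weak, keep the anti-RFP but add it alongside the neuropeptide primary, provided they come from different species.

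You can cut the volume either way. About 200 to 250 microlitres in a 48-well plate will cover a few mouse sections, as long as they move freely on the shaker and the plate is sealed. Mounted sections need only about 100 microlitres inside a hydrophobic pen ring. Primary stored cold with 0.02% azide can often be reused two or three times, but keep azide away from HRP steps.

If the counts do depend on amplification, try a biotinylated secondary with fluorescent streptavidin, or buy the tyramide and HRP secondary separately, which is usually much cheaper than the kit. Pilot tyramide without the block, using a no-HRP section to check background, and keep the anti-RFP if the block proves necessary. Tyramide buffer also contains a little peroxide, so develop briefly and check that dim cells stay visible. For any study already under way, finish with the current method so that the counts stay comparable.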